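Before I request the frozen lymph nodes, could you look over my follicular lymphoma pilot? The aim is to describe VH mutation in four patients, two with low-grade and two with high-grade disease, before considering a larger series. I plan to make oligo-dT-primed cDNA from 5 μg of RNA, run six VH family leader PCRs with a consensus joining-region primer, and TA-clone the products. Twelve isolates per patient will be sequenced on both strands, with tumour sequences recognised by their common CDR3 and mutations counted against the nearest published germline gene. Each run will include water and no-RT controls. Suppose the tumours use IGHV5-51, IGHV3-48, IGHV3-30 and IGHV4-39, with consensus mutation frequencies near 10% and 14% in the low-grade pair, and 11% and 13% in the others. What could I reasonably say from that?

The main thing to weigh is how much apparent mutation could come from other sources. A VH segment is roughly 300 bases long, so 10–14% represents about 30–42 substitutions per tumour.

Inherited variants missing from the reference would be counted as somatic changes, and IGHV3-30 in particular has many alleles and close relatives. However, an unlisted allele usually differs from its nearest listed neighbour by only a few bases, roughly 1% or less. To bring even your least mutated tumour down to the conventional 2% boundary, about 24 of its 30 differences would have to be inherited. That is implausible with a current IMGT reference, although polymorphism could shift the ranking of closely spaced cases.

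Reverse transcription and Taq errors might contribute up to roughly one change per cloned VH. These mostly differ between isolates and disappear from the consensus. They would matter if you interpreted occasional single-clone changes as ongoing hypermutation, but hardly affect your totals.

Normal B cells will also contribute sequences, so some of your twelve isolates may be unrelated. In a well-involved node, the tumour should still supply several with the same CDR3, while the polyclonal background rarely repeats. Recovering a consensus in all four patients would indicate that sampling was adequate for this purpose.

You could reasonably say that all four tumours carry heavily mutated VH genes, consistent with derivation from germinal-centre B cells, and use four different genes from the VH3, VH4 and VH5 families. The low-grade values of 10% and 14% bracket the high-grade values of 11% and 13%, with both pairs averaging 12%. There is thus no evident separation by grade, although two patients per group cannot establish equivalence or biased gene usage. The design suits your descriptive aim, and I would request the nodes.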